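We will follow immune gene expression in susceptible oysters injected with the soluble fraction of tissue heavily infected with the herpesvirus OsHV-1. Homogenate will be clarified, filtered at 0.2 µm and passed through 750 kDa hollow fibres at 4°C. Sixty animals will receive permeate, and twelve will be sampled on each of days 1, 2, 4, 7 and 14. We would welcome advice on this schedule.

Bacterial carryover is the usual objection to injecting homogenate, but your 0.2 µm step addresses it. My concern is that one separation stands between an abundant agent and a highly sensitive recipient. When a response needs only a little of something, removing most of it can leave the response intact. Membrane biologists see this when a protein with weakened anchoring resists cold detergent as well as a normal one, because the test asks so little of it.

In your design the agent is virus and the response is lethal infection. Your early samples could record viral replication that you would credit to soluble factors. Your late samples could consist of a few unrepresentative survivors, if any.

Despite what virion diameter suggests, a 750 kDa module can transmit around 5% of OsHV-1. On injection, this can be about as deadly as the starting material, probably because both doses exceed what maximal mortality requires. Please schedule a pilot first, and let permeate infectivity decide the membrane. Start with 500 kDa, the widest cutoff with a nonlethal permeate on present evidence. That evidence is slight and concerns already depleted feed, so run qPCR on your own permeate and compare survival with feed and seawater groups. If it infects, refilter or try 300 kDa, and retest before fixing sampling days.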